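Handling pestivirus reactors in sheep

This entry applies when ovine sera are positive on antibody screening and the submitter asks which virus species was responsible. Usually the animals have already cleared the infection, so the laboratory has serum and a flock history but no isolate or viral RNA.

1. Request first-round neutralization against one genotype 1 and two genotype 2 classical swine fever virus (CSFV) strains, alongside border disease and bovine viral diarrhea viruses. With genotype 1 alone, CSFV-related ovine infections can pass for border disease.
2. Include the CSFV-related ovine pestivirus where available, for a direct comparison.
3. Rank species by their highest endpoint titer and require a fourfold lead. Averaging would bury genotype 2 reactions.
4. Refer genotype 2 leads to the veterinary authority, since serology cannot exclude CSFV.
5. Confirm by sequencing when RNA turns up, because validation is sparse.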